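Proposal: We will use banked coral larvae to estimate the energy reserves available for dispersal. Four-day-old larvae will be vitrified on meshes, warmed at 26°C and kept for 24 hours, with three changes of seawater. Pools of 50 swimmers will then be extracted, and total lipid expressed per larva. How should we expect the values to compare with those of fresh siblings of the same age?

Review: Cryoprotectant carrying over into the assay is the obvious concern, but three water changes and a day's rinsing should deal with that.

I am more concerned about the denominator. An amount per individual presumes that each object counted is a whole one. If handling divides individuals into parts that pass for wholes, the amount per object falls even when the material itself is unchanged.

Here the objects are swimmers, and vitrified coral larvae can apparently crack into pieces that look and swim like normal, smaller larvae. Expect lipid per swimmer to be low, perhaps a half to a third of the fresh value if breakage is extensive. You could mistake that for exhausted reserves. The eye is little help, since a body with a third of the volume keeps about 70% of the length.

Pool only directional swimmers of normal shape. Before extraction, photograph about 100, chosen without regard to size, and 100 untreated siblings, with a stage micrometer. Estimate each volume as (4/3)πb²c, where b and c are half the long and short axes, and compare the distributions. If the warmed group is smaller, report lipid per unit volume as well, and do not call each swimmer one larva.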